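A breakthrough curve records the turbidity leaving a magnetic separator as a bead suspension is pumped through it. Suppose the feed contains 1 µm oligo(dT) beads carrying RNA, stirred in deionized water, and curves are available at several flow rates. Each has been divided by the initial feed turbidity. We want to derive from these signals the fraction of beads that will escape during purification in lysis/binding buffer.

Write turbidity as τ = k(d)·c, where c is mass concentration and k depends on particle diameter d. The turbidity ratio equals the escaped fraction only if k stays constant. Magnetic force scales roughly as d³ and drag as d, so capture velocity scales as d², less steeply for loose clusters. Agglomeration lowers k and raises capture, both of which suppress apparent breakthrough.

Transferring the curves therefore requires equal, steady sizes in both liquids. Screening arguments suggest that water ensures single beads, yet loaded beads can reach roughly 3–6 µm there within minutes despite stirring. With 0.5 M LiCl and 1% SDS, they remain near 1.1 µm.

It follows that we must measure in process buffer. Reset d before each run and after storage by probe-sonicating 0.4 L for one minute at about 50 kW/m³, calibrated as water's density times specific heat capacity times heating rate. Recheck binding capacity. Starting at the highest concentration, size immediately and every five minutes throughout, with microscopy. If d drifts, resonicate or model its distribution. These sizes come from one bead type, so verify each material and buffer.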